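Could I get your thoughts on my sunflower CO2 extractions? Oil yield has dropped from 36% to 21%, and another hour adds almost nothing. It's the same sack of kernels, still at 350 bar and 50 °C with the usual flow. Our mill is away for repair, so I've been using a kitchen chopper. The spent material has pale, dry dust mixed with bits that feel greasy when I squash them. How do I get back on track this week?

The chopper is almost certainly leaving pieces too coarse. The dust is fully extracted, while the greasy bits hold oil in intact cells, which CO2 reaches too slowly for another hour to help.

- Borrow a blade coffee grinder and pulse small, frozen batches, stopping before they turn to paste.
- Sieve to below 1 mm, ideally about 0.5 mm, and regrind the oversize. If it smears, grind with dry ice in a vented container and let it sublime before loading.
- Pack loosely, mixing with glass beads if sticky, to prevent channelling.

To confirm, regrind some spent material and rerun it at your usual settings, which should recover much of the missing oil. Save all those leftovers for the same treatment. Without a grinder, crush the chopped kernels into thin flakes with a rolling pin.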